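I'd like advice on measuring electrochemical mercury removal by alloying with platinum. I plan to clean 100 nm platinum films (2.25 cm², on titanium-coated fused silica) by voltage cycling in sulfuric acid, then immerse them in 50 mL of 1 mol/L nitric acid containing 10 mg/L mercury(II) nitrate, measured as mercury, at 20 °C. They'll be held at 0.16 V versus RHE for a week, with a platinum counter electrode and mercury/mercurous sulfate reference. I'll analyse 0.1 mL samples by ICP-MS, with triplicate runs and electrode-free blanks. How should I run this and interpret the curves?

Let's start with the inventory. We have 500 µg of mercury, or 2.5 µmol, and the film holds about 2.5 µmol of platinum. Forming PtHg4 would use only a quarter of it, so capacity is ample, and 0.16 V is well below the potential needed to reduce mercury(II).

Could immersion alone distort the curve? Spontaneous adsorption of a monolayer takes roughly 1 µg, or 0.2% of our mercury, and bulk uptake needs a continuing electron supply. Platinum barely dissolves in cool, chloride-free 1 M nitric acid, and the applied potential protects the alloy. These effects are far too small to rival substantial removal, though we should withdraw the film promptly at the end, before mercury can reoxidize.

Next, our reference contains mercury, and electrode-free blanks won't reveal leakage. Its filling solution holds roughly a few hundred mg/L, so tens of microlitres would add around 10 µg. That hardly changes the main decline but could set a false floor. We can use a double junction and run one assembled cell without added mercury.

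For the runs, we calibrate the reference against RHE, cover the cell against evaporation, and keep stirring consistent. We sample at time zero, several times on day one, then daily. Fifteen samples remove only 3% of the volume, which we can account for. We dilute them into acid containing gold or HCl to stabilize mercury, and rinse the ICP-MS thoroughly between samples.

We should see a large decline over days against nearly flat blanks, and can read that as electrochemically driven removal. We plot the fraction remaining and its logarithm: a straight early section gives an apparent rate constant, while later slowing may reflect transport through the growing alloy. Current won't measure uptake, since nitrate and oxygen reduction contribute. Finally, we confirm the alloy by X-ray diffraction and digest a film to close the mercury balance, since solution loss alone doesn't identify the deposit.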